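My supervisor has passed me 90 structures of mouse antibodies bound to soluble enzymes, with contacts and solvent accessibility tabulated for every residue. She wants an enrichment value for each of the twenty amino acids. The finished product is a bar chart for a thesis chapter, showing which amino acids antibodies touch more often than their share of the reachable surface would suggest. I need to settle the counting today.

Most people would start by comparing contacts with exposed residues, and I see no reason to differ. Dropping buried residues hurts when the table feeds a predictor judged over whole proteins, because surface-versus-core composition then earns much of the score. My chart predicts nothing and asks specifically about reachable surface. Including the core would make lysine look favoured simply for living outside. I will apply one accessibility cutoff throughout, down-weight redundant antigens, add pseudocounts and plot log[p_contact(a)/p_surface(a)], stating the cutoff in the legend.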